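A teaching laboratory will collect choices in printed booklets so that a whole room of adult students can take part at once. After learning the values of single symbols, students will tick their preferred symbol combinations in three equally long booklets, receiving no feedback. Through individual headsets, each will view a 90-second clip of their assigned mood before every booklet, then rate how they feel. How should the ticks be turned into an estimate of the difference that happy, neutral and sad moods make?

In adults choosing among compounds without feedback, each new clip renews the shift in rated mood, while the shift in choices decays across blocks. Ratings therefore cannot stand in for the behavioral effect, which needs its own time course.

Let g be 1, 0 or −1 for happy, neutral or sad, and let b be 0, 1 or 2 for the booklet. If the initial effect on log odds is β and a fraction λ survives each block, mood contributes gβλ^b.

Pooling equal booklets estimates approximately the mean effect:

β(1 + λ + λ²)/3.

This equals β when λ = 1. An illustrative λ of 0.5 gives only 0.58β, within the loss of roughly a third to a half that you should expect.

To separate the starting value from the decline, approximate the curve by a line:

logit P(choice) = α + u + βg + γb + δgb,

where u is a student's random intercept. The mood effect is now β + δb, which reduces to β for the first booklet.

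Record the booklet number with every tick, fit this mixed-effects regression, and report β as the initial effect and δ as its change per booklet.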